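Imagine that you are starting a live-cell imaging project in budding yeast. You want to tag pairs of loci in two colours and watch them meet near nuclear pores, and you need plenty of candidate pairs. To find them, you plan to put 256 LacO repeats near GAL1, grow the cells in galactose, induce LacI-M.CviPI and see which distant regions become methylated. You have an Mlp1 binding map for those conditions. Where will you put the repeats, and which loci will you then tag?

Your instinct is probably to get as near to GAL1 as cloning allows. Here is what happens in this yeast. An array within about 3 kb of a pore attachment finds several-fold to over tenfold fewer long-distance contacts than one about 6–9 kb away. By long-distance, I mean beyond 30 kb or on another chromosome. Local counts stay much the same, so the assay looks splendid while handing you very few candidates.

Why should a few kilobases matter so much? Probably because the tether restricts motion, and the array meets fewer loci. That is an inference, mind you. A large array might instead weaken the attachment next door. Do you have to resolve that before cloning? You don't, because you would choose the same site either way.

So take out your Mlp1 map and treat the peaks as attachment sites. From each possible insertion, measure along the chromosome to the nearest peak, looking both left and right, since walking away from one can take you towards another. Pick a site about 6–9 kb from the nearest. That is a working distance, and sites farther out also give many contacts. Insert your repeats, induce with 2 nM β-estradiol for two hours, and identify the distant methylated regions against a no-array control.

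Now, be careful about what you have found. These are contacts of the new position, and they are less specific. Many will be pore-associated regions that unrelated viewpoints pick up as well. If you call them GAL1 partners and put your fluorescent tag at GAL1, you will be filming a pair that you never mapped.

Had you wanted only the gene's nearest partners, a close array would have been reasonable to try. You want plenty of pairs, so map from the offset site, put your first colour at that very site, and put your second on each candidate.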